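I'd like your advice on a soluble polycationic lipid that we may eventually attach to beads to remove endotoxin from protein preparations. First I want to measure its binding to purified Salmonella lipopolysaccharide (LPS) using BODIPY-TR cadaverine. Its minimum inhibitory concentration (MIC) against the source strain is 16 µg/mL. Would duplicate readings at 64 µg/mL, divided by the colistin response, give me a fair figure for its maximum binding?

One dose cannot show that you have reached a maximum. Certain monocationic amphiphiles give a signal that peaks around their MIC and then sinks, making high doses understate binding. Whether a polycation does so with Salmonella LPS is an open question, which a short titration will settle for your lipid.

Run 2, 4, 8, 16, 32 and 64 µg/mL against probe with LPS, and again against probe alone. Read at 580 nm excitation and 620 nm emission. For the LPS series, calculate 100 × (F − F0)/(Fref − F0), where F is your sample, F0 has no lipid, and Fref has 60 µg/mL colistin in its place.

If the LPS series climbs or flattens and the probe-only series stays level, you can use every dose. If only the LPS series turns down, work below its peak. If both turn down, move to lower doses or measure binding another way.

Quote a maximum only if you see a stable plateau. Otherwise, describe binding from the rising points, and report any falling ones without fitting them.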